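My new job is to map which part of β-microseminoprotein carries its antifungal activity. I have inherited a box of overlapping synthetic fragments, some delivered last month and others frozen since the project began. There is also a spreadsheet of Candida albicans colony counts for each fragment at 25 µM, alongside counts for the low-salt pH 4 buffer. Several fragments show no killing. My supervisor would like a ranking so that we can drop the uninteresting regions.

This ranking could reflect freezer history as much as sequence. Stored fragments can stop killing, probably because trace calcium binds them, and acidic buffer with no added calcium does not reliably undo that. EDTA can restore activity, so I need it in the comparison before I call any region inactive.

I will test each fragment alone and premixed with 25 µM EDTA, sharing buffer-only and EDTA-only controls and including a known active fragment with EDTA. Replicate tubes, matched for volume and pH, will get about 10,000 cells and four hours at 37°C before plating.

I will rank by percent killing, 100 × (1 − colonies with fragment and EDTA / colonies with EDTA alone), since the chelator may affect the yeast itself. Negatives get another try at 50 µM EDTA with a matching control.

Nobody knows how complete recovery is, and EDTA will not mend degraded material. Fragments also differ in true potency. Before dropping a region on the strength of an old tube, I will check fresh peptide of that sequence.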